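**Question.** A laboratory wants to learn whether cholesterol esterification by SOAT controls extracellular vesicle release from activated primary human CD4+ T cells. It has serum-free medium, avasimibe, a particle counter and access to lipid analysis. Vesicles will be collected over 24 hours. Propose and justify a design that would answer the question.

**Model answer.** The available intervention is a small molecule, whereas the conclusion concerns a single enzyme. When a molecule disturbs two pathways, comparison with vehicle gives only their combined effect.

Limited evidence shows that avasimibe also suppresses glucosylceramide synthase (GCS) in these cells, elevating plasma membrane ceramide and reducing hexosylceramide roughly as D-PDMP, a GCS inhibitor, does. Since ceramide can influence budding, altered release might be wrongly assigned to SOAT.

I would measure both sphingolipids, esters and free cholesterol, and count vesicles after vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits SOAT but spares GCS, and needs a non-toxic dose matching avasimibe's ester depletion. Eliglustat inhibits GCS selectively, which D-PDMP does not. Reproduction by eliglustat alone favours GCS, and by both suggests shared responsibility. Reproduction by pactimibe alone, without sphingolipid changes, favours SOAT.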